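When does a faint signal mean that little is there? On dying T cells, one antibody nearly stops staining the enzyme ADAM10, even as the enzyme grows more active. A newly exposed lipid probably tugs the antibody's landing site against the membrane.

On blots, another antibody underreads the fat carrier ApoE when it bears certain sugars, possibly because they cover its site. Clip them off and the signal strengthens. Both assays count only what they can touch.

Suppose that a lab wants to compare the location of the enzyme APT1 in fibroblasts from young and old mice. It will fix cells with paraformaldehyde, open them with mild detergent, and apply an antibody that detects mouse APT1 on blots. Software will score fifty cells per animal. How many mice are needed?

This plan also depends on one site being reachable. Fixed surroundings may do to APT1 what membrane and sugars seem to do above. The lab would then compare background with background and find no age effect, however many mice it used.

In human cells, ordinary staining can miss native APT1, while harsh unfolding reveals it mainly in mitochondria. Its familiar Golgi and cell-surface pattern apparently comes from fluorescent tags, and is no guide. Labs disagree, and mouse cells need their own test.

Before counting animals, compare mild detergent with 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, followed by five minutes at 95°C. Include APT1-depleted cells under both treatments, choose the one whose signal depends on APT1, and calculate animal numbers from that signal's variation between mice.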